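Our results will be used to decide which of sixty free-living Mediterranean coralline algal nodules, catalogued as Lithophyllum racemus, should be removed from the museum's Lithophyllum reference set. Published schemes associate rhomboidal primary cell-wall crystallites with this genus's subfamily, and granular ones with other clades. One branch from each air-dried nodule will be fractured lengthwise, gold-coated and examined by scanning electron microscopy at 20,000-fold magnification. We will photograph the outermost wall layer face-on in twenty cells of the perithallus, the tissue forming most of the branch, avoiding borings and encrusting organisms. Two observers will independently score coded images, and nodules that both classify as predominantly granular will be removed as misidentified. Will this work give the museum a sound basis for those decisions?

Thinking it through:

Removal would rest on the assumption that a true Lithophyllum racemus shows rhomboidal crystallites in the particular walls being photographed. Preparation could upset that assumption, but air-drying does not ordinarily reshape calcite, and the grains of a thin gold coat are much smaller than crystallites a few hundred nanometers across. At 20,000-fold magnification, a 200-nanometer crystal appears four millimeters wide, so its outline should be readable. Avoiding borings and encrusters also excludes the most obviously altered material.

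The choice of tissue is more troubling. The crystallite types used to distinguish coralline groups chiefly describe the epithallus and the cells near the growing surface, whereas this survey samples the perithallus. Crystals grow within an organic wall matrix, and that setting changes as cells elongate, thicken their walls and become buried. The outermost layer of a perithallial wall is the right place to find primary crystallites, but they need not share the shape of those at the surface. A pattern associated with a subfamily also need not hold in every species. Correctly named nodules could therefore have granular perithallial walls, though results differ between labs on whether this tissue looks granular in Lithophyllum.

Scoring error is a smaller concern, since coded images and two independent observers limit individual bias. Their agreement, though, establishes only what the walls look like. If granules are normal in this tissue, all twenty cells could show them, both observers would agree, and a valid specimen would be discarded. With no independently identified material in the comparison, even sixty granular results could not distinguish widespread mislabeling from an unsuitable character.

As designed, the work would not give the museum a sound basis for removal. That judgment is firm, although how often true specimens would appear granular is uncertain. The character should first be checked in a few DNA-confirmed L. racemus nodules and confirmed lookalikes from other genera, imaging both epithallus and perithallus with the same preparation. Unless perithallial shape separates them cleanly, a granular nodule should stay in the reference set until sequencing shows that it belongs elsewhere.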